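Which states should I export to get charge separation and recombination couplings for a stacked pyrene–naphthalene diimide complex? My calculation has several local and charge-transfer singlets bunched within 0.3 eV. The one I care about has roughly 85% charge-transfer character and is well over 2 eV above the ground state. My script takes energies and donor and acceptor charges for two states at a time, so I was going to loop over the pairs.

Export all the low-lying states, bright ones too, plus the ground state, and process them together.

Your loop performs two-state fragment charge difference. For separation, that usually lands within about threefold of the multistate answer, on either side. For recombination, it can overshoot by a factor of 30 to 100. Its numerator is the energy gap times the off-diagonal charge difference, so a wide gap turns slight mixing with other singlets into a large false coupling. Having 85% purity does not rule this out.

Replace the loop with these operations. Diagonalize the full donor-minus-acceptor charge matrix to get eigenvectors U. Form UᵀEU, where E is the diagonal matrix of state energies. Partition the result by charge eigenvalue, with neutral states near 0 and charge-transfer states near ±2. Rediagonalize within each partition, applying those rotations to the whole matrix. The entries joining partitions are the couplings.

Reports are mixed on how general this is, so keep your loop for comparison. Add higher singlets until the answers stabilize, and distrust pairwise recombination values of tens of meV or more until you have recomputed them.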